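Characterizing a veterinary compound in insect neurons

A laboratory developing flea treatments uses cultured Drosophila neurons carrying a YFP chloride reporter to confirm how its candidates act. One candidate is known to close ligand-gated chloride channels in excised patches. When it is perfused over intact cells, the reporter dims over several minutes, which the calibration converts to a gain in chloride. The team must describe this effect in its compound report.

Because protons also quench YFP, it is easy to record such dimming as acidification. Yet a channel blocker can cause real chloride accumulation. If it depolarizes the neuron, more chloride may enter by whichever pathways remain open. At room temperature, the passive level is [Cl]out × 10^(Vm/59), with Vm in millivolts, so a 10 mV depolarization lifts it by roughly half.

Two experiments should precede any interpretation. In the first, lower the saline's chloride to approximately the intracellular concentration by gluconate substitution, let the trace settle, and reapply the compound. Dimming that depends on influx should largely vanish. Dimming that survives points toward pH or an optical effect. Include a pH dye, because the substitution itself can shift acidity.

In the second, record the compound's effect on voltage in current clamp, using gramicidin perforation to preserve internal chloride. Passive entry is possible only when the membrane is positive to the chloride reversal potential.

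Support for this mechanism is limited and comes from mammalian cultures. Test it in fly cells by checking whether holding voltage constant prevents the dimming.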